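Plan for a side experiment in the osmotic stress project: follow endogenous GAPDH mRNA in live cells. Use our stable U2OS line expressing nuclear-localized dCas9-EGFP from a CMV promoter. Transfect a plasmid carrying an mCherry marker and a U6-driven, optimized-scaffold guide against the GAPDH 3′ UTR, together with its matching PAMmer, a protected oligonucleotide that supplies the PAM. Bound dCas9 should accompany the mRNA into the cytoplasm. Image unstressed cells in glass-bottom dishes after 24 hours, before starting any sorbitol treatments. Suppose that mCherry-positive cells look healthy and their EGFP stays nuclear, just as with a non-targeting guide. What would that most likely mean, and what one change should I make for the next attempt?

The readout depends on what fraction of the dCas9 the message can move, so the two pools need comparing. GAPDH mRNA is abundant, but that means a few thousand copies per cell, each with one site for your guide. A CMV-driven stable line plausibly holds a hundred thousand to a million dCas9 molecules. But how many of those molecules carry a guide? Only loaded protein can bind the message, so comparing total protein with transcripts leaves out a necessary partner. The line makes dCas9 continuously, while its guide comes from one cassette on a recently delivered plasmid. A shortage there would make a perfectly good spacer look like the non-targeting control.

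My estimates are too loose to prove that shortage or to predict the attainable contrast. The remedy is an empirical one, which counting would not have supplied: going from one cassette to between three and six tends to produce progressively clearer cytoplasmic signal, even with CMV-driven protein. Six is a working choice, with no proven optimum. A quick look at the nucleoli is informative, because dCas9 lacking guide tends to accumulate in them.

The likeliest meaning is insufficient guide relative to dCas9. Rebuild the plasmid with six tandem copies of the same guide, each with its own U6 promoter and terminator, and transfect with the PAMmer as before. The repeats risk recombining, so verify the cassette number first.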